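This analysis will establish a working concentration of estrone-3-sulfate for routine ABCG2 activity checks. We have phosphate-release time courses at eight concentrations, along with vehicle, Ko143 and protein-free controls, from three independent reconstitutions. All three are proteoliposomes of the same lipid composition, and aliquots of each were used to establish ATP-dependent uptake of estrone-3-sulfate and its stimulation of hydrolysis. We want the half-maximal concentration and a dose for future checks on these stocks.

A standard stimulation fit is appropriate. The direction of a substrate's effect becomes uncertain when a prediction is carried into a different membrane system. Nanodiscs, for example, can accelerate empty ABCG2 enough that a substrate which stimulates in liposomes lowers the rate. Here, transport and stimulation were established for the same compound in the very stocks that will be used, so that concern does not apply.

We will take slopes from the linear part of each time course, subtract the protein-free background and normalize to the amount of ABCG2. The Ko143 wells will confirm that the activity belongs to the transporter.

For each reconstitution, we will fit v = v_basal + (v_max − v_basal) × [S] / (EC50 + [S]), where [S] is the estrone-3-sulfate concentration. After inspecting the residuals and checking that the series approaches a plateau, we will report basal rate, maximal rate and EC50, with their spread across preparations.

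Routine checks will use the lowest tested concentration near the plateau, and a rise over vehicle will be read as ordinary substrate stimulation.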